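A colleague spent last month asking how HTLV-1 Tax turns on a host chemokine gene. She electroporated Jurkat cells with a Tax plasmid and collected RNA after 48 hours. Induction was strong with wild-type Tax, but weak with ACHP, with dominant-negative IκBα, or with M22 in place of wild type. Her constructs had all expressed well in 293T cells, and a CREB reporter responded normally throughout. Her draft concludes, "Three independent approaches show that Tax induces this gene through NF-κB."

Review: The three approaches have a common weakness. Each removes the NF-κB activity that sustains Tax protein in T cells, so each could lower the chemokine simply by leaving less Tax. Her controls would miss this. Mutants can look nearly normal in 293T cells, and a CREB reporter can stay bright with little Tax.

The essential addition is a quantitative Tax blot from the same Jurkat cultures at 48 hours. Not every laboratory sees depletion, so she needs to find out whether hers does.

If it does, she should transfect a descending series of wild-type plasmid doses without inhibitor, at fixed total DNA, and graph chemokine induction against Tax protein. For each of her three conditions, she should divide the observed fold change minus one by the curve's fold change minus one at that protein level. Ratios far below one would support her claim, provided the curve still predicts clear induction. Ratios around one would leave Tax loss as a sufficient explanation.

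Meanwhile, the draft should say that induction fell, owing to reduced signaling, reduced Tax protein, or both.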